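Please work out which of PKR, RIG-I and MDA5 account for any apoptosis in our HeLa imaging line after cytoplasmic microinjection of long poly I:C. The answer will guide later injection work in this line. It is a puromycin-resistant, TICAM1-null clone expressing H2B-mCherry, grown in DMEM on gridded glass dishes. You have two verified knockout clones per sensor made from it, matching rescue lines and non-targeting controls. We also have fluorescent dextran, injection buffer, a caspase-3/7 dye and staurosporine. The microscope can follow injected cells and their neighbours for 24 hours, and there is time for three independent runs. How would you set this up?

For a knockout to tell me anything, poly I:C has to reach the cytoplasm and kill more cells than the needle does. Dextran will show delivery, and buffer injections will measure injury. Leaked poly I:C could reach TLR3, but this line lacks TICAM1, so that route needs no extra control. Puromycin resistance would have complicated selecting knockouts, but they already exist and are verified. A clone might simply be poor at apoptosis, which staurosporine, the second clone and the rescue should expose.

I also wonder whether the sensors are there to respond. MDA5 can be scarce in unstimulated HeLa cells, so its knockout might do little even with a long ligand. However, the question concerns injections in this very line, so that would be a valid answer, and interferon priming would change the system I want to understand. Overlap between sensors, or killing through OAS and RNase L, could leave every single knockout only partly protected. I can't predict that, but it would be visible as residual death, and I would read an unchanged knockout as showing only that the sensor is not individually required. Secreted signals could also spread death, which following the neighbours will reveal.

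I'll go ahead with the materials in hand. In each of three runs, I'll inject about 100 cells per line with one fixed dose of poly I:C plus dextran, and a similar number with buffer plus dextran in separate dishes, varying the order of knockouts, rescues and non-targeting controls and including staurosporine for each. I'll record cells with cytoplasmic dextran that survive the injection, then follow them and their neighbours for 24 hours, scoring caspase activation with chromatin condensation. Treating runs as replicates, I'll credit a sensor when both knockouts reduce apoptosis over the buffer baseline relative to non-targeting cells and the rescue restores it.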